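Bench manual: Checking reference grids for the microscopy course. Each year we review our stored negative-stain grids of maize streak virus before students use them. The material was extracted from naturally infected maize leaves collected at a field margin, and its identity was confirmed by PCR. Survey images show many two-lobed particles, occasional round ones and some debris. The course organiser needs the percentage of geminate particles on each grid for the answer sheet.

1. Read the source on the grid record, because it determines how pairs should be counted. When coat protein is expressed separately alongside full-length replicating DNA, many pairs can be "doubles", two adjacent isometric shells without a fused junction. These grids come from a natural infection, which gives almost entirely geminates. The usual count of pairs is appropriate, and separate junction scoring is unnecessary.

2. Choose evenly stained fields from several grid squares before looking closely at their particles, because selecting attractive fields biases the tally.

3. Count each two-lobed particle of the expected size as one geminate and each isolated round particle as one single. Leave out debris and crowded clumps, because their outlines cannot be assigned reliably.

4. Calculate 100 × pairs/(pairs + singles). Write the total beside the percentage, because small counts give imprecise estimates.

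5. Enter that value as the geminate percentage on the answer sheet, and save the images so that students can compare their counts on the same fields.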